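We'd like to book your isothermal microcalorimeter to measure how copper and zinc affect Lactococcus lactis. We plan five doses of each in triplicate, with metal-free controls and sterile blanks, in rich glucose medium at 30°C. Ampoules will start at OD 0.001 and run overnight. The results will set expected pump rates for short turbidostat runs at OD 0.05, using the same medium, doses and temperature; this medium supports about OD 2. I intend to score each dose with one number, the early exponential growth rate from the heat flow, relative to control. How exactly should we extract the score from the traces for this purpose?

Heat flow reports growth rate when heat output per cell stays roughly constant, as it should during balanced exponential growth. A metal may change the heat released per cell, but a constant change moves the intercept of a logarithmic plot and leaves its slope intact.

The next issue is whether a sealed batch culture represents the turbidostat. Oxygen exhaustion distorts traces from aerobes, but Lactococcus lactis ferments glucose, and a dilute culture draws down oxygen only gradually. Lactic acid can alter metal binding, and dense cultures can sequester metals or reduce copper, so sensitivity could change late in the night. However, OD 0.05 is only about a fortieth of the medium's capacity, and the early trace passes through that same density with little acidification. Short runs also leave little opportunity for resistant mutants to take over. Finally, reaching OD 0.05 takes between five and six doublings, comfortably longer than thermal equilibration.

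The proposed score should therefore suit its purpose, and the booking can go ahead as planned.

To extract it, discard the insertion transient, usually about the first hour, and subtract the matching sterile blank. Fit a straight line to the natural logarithm of heat flow against time for each ampoule, over roughly OD 0.02 to 0.08. That window can be located approximately as the interval in which cumulative heat rises from 1 to 4 percent of the control's total at the end of growth. Using these heat thresholds for every dose keeps a longer lag from being mistaken for slower growth. The segment should be straight and well above baseline noise, and ampoules that never reach it should be reported as below the measurable range.

The slope is the specific growth rate per hour. Divide each slope by the mean control slope and average the triplicates to obtain the score. The expected average pump flow is that score multiplied by the control growth rate and the turbidostat's working volume.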